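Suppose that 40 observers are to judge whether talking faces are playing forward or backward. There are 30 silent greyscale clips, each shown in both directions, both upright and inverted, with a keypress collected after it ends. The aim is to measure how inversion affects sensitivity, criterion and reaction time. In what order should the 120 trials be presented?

The design contains a conspicuous factor whose levels, ordinary and strange, line up with the two answers. Such a factor may seep into the decision when it varies from trial to trial, and its changes may be distracting.

Orientation is that factor here. Under full randomization, upright faces tend to attract more "forward" answers and inverted faces slower ones, probably through this seepage and distraction. Two of the three measures could then be misread as properties of face processing.

Because interleaving can itself create these differences, present two blocks of 60 trials, one per orientation, separated by a break. Start 20 observers with upright faces and 20 with inverted. Within each block, randomize the 30 forward and 30 backward trials. Expect the upright sensitivity advantage to persist, with little or no difference in criterion or speed, and check that it holds in both block orders.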